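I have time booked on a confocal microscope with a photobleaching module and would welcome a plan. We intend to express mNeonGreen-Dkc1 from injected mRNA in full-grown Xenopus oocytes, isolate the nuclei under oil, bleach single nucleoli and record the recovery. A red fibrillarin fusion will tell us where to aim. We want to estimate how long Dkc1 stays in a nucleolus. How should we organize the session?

A recovery curve reports on the fluorescent molecules in the bleached region, so measuring nucleolar residence requires a labeled pool that has accumulated there. Hands-on experience says your oocytes will not supply a detectable one. Expect Dkc1 fluorescence in the nucleus with no nucleolar enrichment, even while fibrillarin marks the targets clearly. Any recovery could largely reflect unbound protein moving back in, and you could mistake that for very brief residence.

Move the experiment to embryos, where tagged Dkc1 does accumulate in nucleoli.

1. Inject the Dkc1 mRNA and marker at the one- or two-cell stage. A customary starting dose is 100–500 pg.
2. After gastrulation, immobilize the sample and locate nucleoli in the red channel.
3. Record prebleach images of the enriched green signal, bleach one nucleolus, and follow its recovery.
4. Subtract background, correct for fading during acquisition, and normalize to the prebleach intensity.

Schedule the injections so that postgastrula embryos are ready for your booking, and report the kinetics as those of Dkc1 in embryonic nucleoli.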